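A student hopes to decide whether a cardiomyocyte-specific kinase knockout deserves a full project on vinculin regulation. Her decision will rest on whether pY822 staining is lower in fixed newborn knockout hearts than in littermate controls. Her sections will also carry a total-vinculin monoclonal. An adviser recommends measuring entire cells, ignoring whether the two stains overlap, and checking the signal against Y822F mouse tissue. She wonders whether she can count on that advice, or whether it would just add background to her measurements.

Question 1. Can she rely on the advice, and what does it achieve?

Yes. In fixed newborn mouse heart, pY822 staining is predominantly in cytoplasmic puncta, while total-vinculin monoclonals show adhesions. The puncta disappear when tyrosine 822 is replaced by phenylalanine, which cannot be phosphorylated, so they depend on that vinculin residue. Measuring entire cells retains this specific signal, and the Y822F tissue shows how much staining to regard as background. Requiring overlap would exclude much of the signal that the kinase might control, and she could abandon a worthwhile project as a result.

Question 2. How should she carry out the measurement?

She should prepare knockout, littermate and age-matched homozygous Y822F cryosections together, with 4% paraformaldehyde fixation and 0.1% Triton X-100 permeabilization. She should add alpha-actinin to identify cardiomyocytes and include single-stain and no-primary slides.

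Next, she should image whole cells with the same confocal settings for every genotype, examining thin projections as individual channels and as a composite. She should choose a threshold from the negative controls before comparing the experimental groups.

Finally, she should outline myocytes to take in both cytoplasm and junctions. Her score is the sum of background-subtracted pY822 intensity above threshold, divided by the outlined area. Averaging across fields gives one score per animal.

Question 3. How should the scores determine her next move?

She should estimate the difference between genotypes and its confidence interval, treating animals as replicates. The scores express relative staining, and dividing them pixelwise by total vinculin would not turn them into percentages phosphorylated. If the interval rules out a drop large enough to interest her, she should turn to another candidate. If it is too wide to tell, she should add animals. If knockout scores are clearly lower, she should take the project forward.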